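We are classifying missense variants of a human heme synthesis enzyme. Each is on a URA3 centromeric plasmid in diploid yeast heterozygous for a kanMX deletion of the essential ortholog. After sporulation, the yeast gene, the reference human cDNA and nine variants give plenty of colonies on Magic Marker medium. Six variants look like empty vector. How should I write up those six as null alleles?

Dissect tetrads for all six first. Selection plates can conceal partial rescue even when positive controls thrive, missing perhaps a third of working constructs. That figure is tentative and other groups' results are mixed, so compare both assays yourself.

Grow spores nonselectively for a week beside yeast-gene and empty-vector controls, collecting about fifteen plasmid-carrying wild-type spores per construct. A variant retains function if you repeatedly find G418-resistant, Ura-positive spores that fail on 5-FOA, including small or third survivors. Report noncomplementation only when these are absent and both controls perform properly.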